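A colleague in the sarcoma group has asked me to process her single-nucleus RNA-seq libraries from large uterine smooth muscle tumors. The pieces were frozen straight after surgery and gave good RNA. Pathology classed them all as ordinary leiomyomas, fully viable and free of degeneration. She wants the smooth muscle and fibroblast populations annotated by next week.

Is there any reason to change my mitochondrial filter? I would raise it to around 50% for a necrotic cancer, where cells dying in the body can give mitochondria-rich profiles worth keeping. These are fully viable leiomyomas, so that reason is absent, and a high fraction most likely means leftover cytoplasm or rough isolation. I'll correct ambient RNA, remove doublets, apply my normal count floors and exclude nuclei above 5% mitochondrial UMIs. After checking each library's losses for signs of a poor preparation, I'll normalize, cluster and annotate as usual.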